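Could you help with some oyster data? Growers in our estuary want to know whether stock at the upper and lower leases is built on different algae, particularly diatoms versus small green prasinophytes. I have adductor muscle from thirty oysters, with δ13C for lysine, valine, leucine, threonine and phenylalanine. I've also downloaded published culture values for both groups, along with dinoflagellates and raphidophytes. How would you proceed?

The standard move is to keep the columns both files share and trust the published separation, but here that discards isoleucine, which distinguishes the two algae your growers care about. You could have spared lysine. The weakness lies in the reference patterns, so it applies to oysters as much as to plankton.

Start with the cultures alone. Express each value as a deviation from its sample's mean, drop one redundant column, and cross-validate a linear discriminant classifier. Do this with all six amino acids, then from scratch with your five. Count how often diatoms and prasinophytes are mistaken for each other, whatever the total accuracy. I expect substantial confusion, though only one library supports that expectation.

If it appears, have the muscle reanalysed to include isoleucine, then centre and classify the oysters on all six. Failing that, combine the two algae and compare centred amino acids between leases, which can reveal a difference without naming its source.

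Watch for oysters far from every cluster, because estuaries contain foods these cultures omit, and tell the growers that a match shows resemblance only.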